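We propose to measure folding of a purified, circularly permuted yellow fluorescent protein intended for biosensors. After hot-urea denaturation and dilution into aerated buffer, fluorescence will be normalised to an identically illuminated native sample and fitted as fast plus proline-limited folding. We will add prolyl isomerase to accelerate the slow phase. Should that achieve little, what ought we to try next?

Review: Bleaching is the obvious objection, but the native sample covers it. My concern is that only two explanations are allowed to compete for the signal. An omitted contributor lends its effect to whichever included one resembles it, much as brain activity tracking confidence gets attributed to reward value when confidence goes unmodelled. Here, chromophore maturation could be hiding within the proline term, making a working isomerase look ineffective.

Unreduced GFP can show a phase near 0.02 min⁻¹ worth 10–20% of recovery, probably from immature protein. I can only suspect it in your construct, so check before redesigning anything. Measure its own reoxidation rate after denaturation with 5 mM dithionite, record normal recovery for five maturation half-times, and fit a free third exponential. If the rates agree, remove that phase from the folding fractions and judge the isomerase by the middle rate.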